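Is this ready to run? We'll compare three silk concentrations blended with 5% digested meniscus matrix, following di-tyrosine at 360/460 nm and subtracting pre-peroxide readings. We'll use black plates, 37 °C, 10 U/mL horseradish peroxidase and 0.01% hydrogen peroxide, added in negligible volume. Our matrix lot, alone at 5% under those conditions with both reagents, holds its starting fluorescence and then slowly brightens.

You're using one early reading to represent the background throughout a reaction. That goes wrong when the reaction erases some of the background, because the loss is deducted from the product. Meniscus matrix can dim for about ten minutes with peroxidase and peroxide, pulling curves too low.

The error requires a dip, however, and your lot has none at the concentration, temperature and doses you'll use.

Go ahead as written. Read just before adding peroxide, again straight afterward, and then at least every five minutes. Subtract each well's own pre-peroxide value, average the replicates, and compare the three curves.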